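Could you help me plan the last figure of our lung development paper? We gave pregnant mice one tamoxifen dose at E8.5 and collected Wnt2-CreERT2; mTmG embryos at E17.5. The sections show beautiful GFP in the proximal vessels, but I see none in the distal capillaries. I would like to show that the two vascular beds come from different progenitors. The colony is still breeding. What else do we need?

The usual move is to read blank capillaries as a separate lineage, but bright proximal labeling does not show how many progenitors recombined. Rosa26 reporters can differ more than tenfold after one pulse. With your driver, the dimmer R26R-EYFP labels far more cells than mTmG, including capillary endothelium.

Cross driver heterozygotes to EYFP/mTmG mice and repeat the pulse. Stain thick sections from single-reporter littermates with anti-GFP, then compare labeling in endomucin-positive, VWF-negative capillaries across several litters. Drop the separate-origin claim, because these progenitors do contribute to capillaries.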